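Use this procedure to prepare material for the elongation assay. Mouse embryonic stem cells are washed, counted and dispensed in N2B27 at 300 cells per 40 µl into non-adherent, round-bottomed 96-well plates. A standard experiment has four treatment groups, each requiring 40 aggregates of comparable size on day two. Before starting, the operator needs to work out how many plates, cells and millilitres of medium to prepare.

1. Check the medium and vessel together, since both determine yield. Cells in N2B27 tend to form several unequal aggregates when grown in hanging drops. Here they settle into round-bottomed wells and coalesce, so plan on one aggregate per well.
2. Allow 4 × 40 = 160 wells. Two full plates provide 192, leaving 32 spares for pipetting mistakes or evaporation at the edges.
3. Prepare 10 ml at 7,500 cells per ml, which takes 75,000 cells. The plates use 7.68 ml, and the remainder covers what stays in the reservoir.
4. Mix regularly while dispensing. Each aggregate forms from the cells delivered to its well, so even delivery gives comparable sizes. Record the starting size as about 300 cells.
5. Make the routine inspection at 48 hours to confirm a single aggregate in each well, then assign 40 wells to each group.
6. Treat from 48 to 72 hours, because reproducible shape also depends on signal timing. Leave the aggregates in their own wells so that they cannot fuse.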